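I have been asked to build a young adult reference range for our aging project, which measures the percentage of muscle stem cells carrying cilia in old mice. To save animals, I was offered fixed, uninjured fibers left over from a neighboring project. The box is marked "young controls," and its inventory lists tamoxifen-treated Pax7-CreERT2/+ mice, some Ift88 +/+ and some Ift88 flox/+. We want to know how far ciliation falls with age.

I must sort the samples by genotype and build the reference from +/+ mice only. The flox/+ animals had both Cre and tamoxifen, and losing one Ift88 copy in these cells can reduce ciliation as well as muscle regeneration. Their ciliation may even resemble that of old mice. Including them would hide part of the age difference, just as it shrinks the apparent effect of a knockout.

I will stain for PAX7, FOP and detyrosinated tubulin, counting a cilium only when I see a shaft, since the FOP-positive base remains without one. I need about 20 fibers per mouse and at least four mice per group. Each cell gets scored as having no cilium, one under 1 µm or a longer one, and each mouse contributes its own percentages. Ideally, the old mice will match for Cre and tamoxifen.

There is little evidence on exactly how much one missing copy matters. I can score the heterozygotes separately to see, but they stay out of the reference even if the difference is not significant.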